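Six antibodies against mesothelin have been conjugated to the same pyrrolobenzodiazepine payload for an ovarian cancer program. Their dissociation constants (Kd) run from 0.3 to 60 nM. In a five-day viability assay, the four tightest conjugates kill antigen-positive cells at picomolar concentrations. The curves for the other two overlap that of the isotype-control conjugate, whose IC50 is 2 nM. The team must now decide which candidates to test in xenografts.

Advance every conjugate that internalizes, meets quality standards, and still binds cells specifically when titrated well above its Kd. Do not require it to outperform isotype in culture, because even a lenient cutoff can remove the eventual winner.

Potent conjugates kill nonspecifically through pinocytosis or free payload. Target occupancy at that point is roughly C/(C + Kd), where C is the isotype IC50. The 60 nM binder therefore occupies only about 3% of its antigen when background killing takes over. In a tumor, that antibody may spread farther and last longer, since tight binders tend to lodge near vessels and clear faster through their target.

Compare the candidates and isotype in mice at equimolar doses and matched drug loading. High doses conceal differences, so reduce the dose in threefold steps until the groups separate, and follow regrowth for six to seven weeks. Stain tumors for human IgG at 24–72 hours and measure circulating antibody for at least three weeks. Select for durable low-dose control and tolerability. The evidence for moderate affinity is narrow, so let this comparison decide.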